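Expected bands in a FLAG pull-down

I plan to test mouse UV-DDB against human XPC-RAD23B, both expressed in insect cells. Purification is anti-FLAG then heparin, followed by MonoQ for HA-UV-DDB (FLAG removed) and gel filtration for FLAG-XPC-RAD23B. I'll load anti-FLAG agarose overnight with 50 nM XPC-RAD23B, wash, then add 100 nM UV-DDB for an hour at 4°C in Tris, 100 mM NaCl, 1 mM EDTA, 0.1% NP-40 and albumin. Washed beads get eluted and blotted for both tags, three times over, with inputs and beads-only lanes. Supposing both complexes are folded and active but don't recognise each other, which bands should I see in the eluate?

You should see FLAG-XPC, running at roughly 125 kDa, on the FLAG blot and no UV-DDB band on the HA blot. XPC is held directly by the resin, while UV-DDB has nothing to hold it and leaves in the washes. RAD23B will come down with XPC but won't appear on either blot unless it carries one of those tags. The inputs should show their respective tagged subunits, and the beads-only eluate should lack both.

The main thing that could undo this is DNA. Both complexes bind it, so a contaminating fragment could link them and give an HA band without any protein contact. That would require enough DNA to survive purification, in pieces long enough to carry both complexes. Here, both preparations pass over heparin, which competes with DNA for the proteins, and then through a further column, and you add no DNA to the reaction. Appreciable bridging is therefore unlikely. Direct capture of UV-DDB is also unlikely because its FLAG tag has been removed, and any uncleaved remainder or sticking to the agarose would show up in the beads-only lane.

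The straightforward expectation holds. In all three repeats, the eluate should contain a clear FLAG-XPC band, with HA signal absent or no stronger than the beads-only background.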